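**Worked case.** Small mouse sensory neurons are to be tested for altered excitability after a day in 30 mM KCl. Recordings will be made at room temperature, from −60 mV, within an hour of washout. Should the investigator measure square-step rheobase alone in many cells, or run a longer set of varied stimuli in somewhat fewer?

The short protocol rests on one response that may need little of the system's capacity. Such responses fall much less than the activity beneath them. The receptor US28, for example, still signals strongly when too scarce to see on a blot, probably because very little nearly saturates its pathway.

Here a reduced sodium current can still deliver one spike, probably because the step is quicker than channel inactivation. Step rheobase may therefore suggest that nothing has changed.

Choose the longer protocol, since ramps and repetitive firing uncover the deficit. In every cell, apply 1 s ramps, adding 10 pA per sweep until reliable firing or 1 nA. Then find step rheobase and count spikes at up to four times its value. Treat cells that answer only to steps as censored at 1 nA, because discarding them understates the effect.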